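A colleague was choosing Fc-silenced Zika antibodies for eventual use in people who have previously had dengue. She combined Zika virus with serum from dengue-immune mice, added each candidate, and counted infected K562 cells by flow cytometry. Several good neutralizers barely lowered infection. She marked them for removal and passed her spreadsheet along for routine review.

These removals are premature. Candidates probably compete with the enhancing antibodies, so failure against a mouse repertoire need not mean failure against a human one. Repeat the assay with several dengue-convalescent human sera, each at its own peak enhancing dilution. Divide infection with serum plus candidate by infection with that serum alone, and favor low ratios over strong neutralization when epitopes differ. Discard candidates only after protection tests using those same sera. The supporting evidence is limited and comes from dengue, so check that the ratios track protection for Zika.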